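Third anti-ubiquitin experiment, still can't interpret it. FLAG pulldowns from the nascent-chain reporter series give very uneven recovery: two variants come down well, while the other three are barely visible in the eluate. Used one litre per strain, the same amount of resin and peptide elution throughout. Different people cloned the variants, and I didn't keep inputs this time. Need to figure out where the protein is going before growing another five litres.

My best bet is that the constructs differ in more than the intended variable. Get whole-plasmid sequences for all five and compare promoter, backbone, reading frame and tag. FLAG must be upstream of the stall, or arrested chains won't carry it, and a mix of single and triple FLAG could explain the uneven recovery.

Meanwhile, grow 50 ml each of one good variant and the three poor ones. Take a whole-cell NaOH/SDS extract, then run a miniature pulldown. Blot equal cell equivalents of input, pellet, unbound and eluate for FLAG, plus an SDS-boiled bead sample, keeping the stacking gel on.

- A weak whole-cell signal means poor expression or degradation. Reclone into the good backbone if they differ. Rescue in ltn1Δ points to degradation, though that strain also removes much of the ubiquitination you want.
- Signal in the pellet or wells means aggregation. Lyse hot in 1% SDS, then dilute tenfold into Triton buffer before binding.
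- Protein left on the beads means failed elution. Use 3xFLAG peptide at 150 µg/ml, or SDS without reductant.
- Protein in the unbound fraction suggests a masked tag, which denaturing lysis should also fix.

For the ubiquitin experiment, include 20 mM fresh NEM and an untagged control, and load equal recovered reporter. I'd use denaturing lysis anyway, since it removes ubiquitinated binding partners.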